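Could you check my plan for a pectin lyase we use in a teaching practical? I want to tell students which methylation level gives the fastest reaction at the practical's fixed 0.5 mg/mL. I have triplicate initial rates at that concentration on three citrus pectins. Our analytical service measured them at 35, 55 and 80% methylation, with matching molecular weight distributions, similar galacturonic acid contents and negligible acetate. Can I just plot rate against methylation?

Yes, go ahead. Such plots mislead when products differ in chain length, because an enzyme's response to shorter chains can pass for a response to methylation. Your molecular weight distributions match, so you need no size correction or larger panel.

Plot the mean rates and their spread against measured methylation, and name the fastest if it stands clear of the replicate scatter. Put 0.5 mg/mL in the caption. Rankings can change with concentration, but you measured at exactly the one your students will use, so these data answer your question.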